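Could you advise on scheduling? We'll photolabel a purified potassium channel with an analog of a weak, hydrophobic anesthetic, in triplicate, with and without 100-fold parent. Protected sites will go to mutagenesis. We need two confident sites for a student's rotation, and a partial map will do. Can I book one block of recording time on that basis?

Yes. You are excluding candidates on one criterion, which always makes me ask whether true ones could fail it. They can here: a real pocket may keep its label despite that excess, possibly because it holds the probe more tightly or accommodates both molecules. Someone seeking every site would then undercount.

But the harm depends on needing the rejects, and you've said a partial map is enough. Missing another pocket doesn't weaken the evidence for those you keep, so strict protection is a reasonable filter.

Take the two most reproducibly protected sites, dock probe and parent to identify the lining residues, and make those mutants. Book the block for when they'll be ready, with time to measure baseline function and anesthetic response alongside wild type.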